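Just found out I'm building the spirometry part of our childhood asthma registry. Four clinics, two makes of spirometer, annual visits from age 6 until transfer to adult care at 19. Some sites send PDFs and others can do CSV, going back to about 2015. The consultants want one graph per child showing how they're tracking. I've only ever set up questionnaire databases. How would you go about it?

I'd store the raw measurements and calculate all predicted values centrally, because clinics' printed percentages may use different equations and create false jumps. REDCap with a repeating form and an R script would do it.

Use one record per test, with child ID, date, height that day, FEV1 and FVC in litres, pre or post bronchodilator status, quality grade, well or unwell, clinic, device and source file. Hold birth date and sex on the child's record.

Calculate z scores with one Global Lung Function Initiative (GLI) equation set per graph, covering your whole age range. I'd choose GLI Global, or GLI 2012 if the consultants need to match clinic reports. The rspiro package handles the calculation.

Plot pre-bronchodilator FEV1 z score against age, with FEV1/FVC z score beneath, since the ratio often falls first in asthma. Draw lines at zero and -1.645, the lower limit of normal, and mark poor tests and device changes. A roughly flat line means the child is tracking that reference. GLI Global expects less growth from about age 10, more so for FVC than FEV1, so a child following the 2012 curve drifts upward, which could hide some lost ground. It's unclear which tracks health better, so also calculate GLI 2012 Other, which needs no ethnicity, and show both where the trends disagree.

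Ask the PDF sites whether their software can bulk export, as it often can. Otherwise, extract the text by script, or type it in with a second check. Pilot ten children per clinic and show the consultants those graphs before loading everything since 2015. Flag shrinking or repeated heights on import, because a stale height makes a growing child look better.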